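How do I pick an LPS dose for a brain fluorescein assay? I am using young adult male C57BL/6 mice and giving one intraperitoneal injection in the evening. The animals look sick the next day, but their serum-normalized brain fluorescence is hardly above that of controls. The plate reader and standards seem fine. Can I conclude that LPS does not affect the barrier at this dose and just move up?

You would be blaming the amount when the trouble may be the number of injections. Given once, 3 mg/kg often barely moves fluorescein uptake, and by 5 mg/kg you may be losing animals. Searching between them might never turn up a usable dose.

Try going lower and dosing twice. Give 2 mg/kg intraperitoneally at ZT13, meaning one hour after lights-off on a 12-hour light/dark cycle, then repeat at ZT13 the following day using the original weights. Use red light and watch humane endpoints. This tends to produce steady leak with very little mortality.

Run your assay 24 hours after injection two. Let the fluorescein (100 µL of 100 mg/mL, subcutaneously) circulate for 45 minutes, then anesthetize, collect serum, perfuse and normalize as before.

Reports from different groups conflict, and the supporting data are modest, so see whether a handful of your mice survive and clearly exceed vehicle controls dosed at the same hour. If they show little leak, check the room lights, injection times and aliquot thaw history first.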